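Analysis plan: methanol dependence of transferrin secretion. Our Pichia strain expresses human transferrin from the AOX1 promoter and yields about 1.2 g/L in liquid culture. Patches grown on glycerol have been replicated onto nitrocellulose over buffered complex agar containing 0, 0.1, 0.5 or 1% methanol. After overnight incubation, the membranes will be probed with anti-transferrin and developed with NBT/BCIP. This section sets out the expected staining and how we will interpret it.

The usual analysis treats the 0% membrane as background, but with a secretor this strong it may be as dark as the 1% membrane. Subtracting it could remove nearly all the real signal. Leaving glycerol probably derepresses AOX1 slightly, and hours of protein capture then saturate the stain. We therefore predict dark patches at all four doses. The evidence for this is thin and the mechanism untested, so we will check it in a second run.

That run will include an empty-vector strain as the negative control, with methanol-free plates incubated separately to exclude vapor. We will wash off the cells and develop all membranes for the same time, watching from the first seconds. If the empty vector stains, we will investigate cellular phosphatase and nonspecific antibody binding. If only the transferrin strain stains, we will score secretion as present.

Equal darkness will not be reported as equal expression. Methanol dependence will be estimated from Western blots of serially diluted supernatants from cultures of matched density.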